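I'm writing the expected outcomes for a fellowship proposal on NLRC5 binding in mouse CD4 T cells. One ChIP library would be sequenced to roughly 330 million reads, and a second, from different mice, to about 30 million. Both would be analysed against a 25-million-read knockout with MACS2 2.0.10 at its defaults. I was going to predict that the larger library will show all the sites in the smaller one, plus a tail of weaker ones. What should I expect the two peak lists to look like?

Expect the larger library to give the shorter list, with something like half as many peaks. For NLRC5 in this version of MACS2, default calling on more than 300 million reads against a much shallower knockout misses real sites that ordinary depth reveals. The way the program scales unequal libraries is one candidate cause, and absolute depth is another. Your 30-million-read library can be called whole.

Don't interpret sites seen only in the smaller library as failed replication. Write the following analysis into the proposal, since it should recover them from the deep data.

Start by selecting 30 million reads at random from the large library, and do this five times. Put those selections and the unreduced library through MACS2 with an identical knockout file and the default q = 0.05. You can predict that the selections will give about as many peaks as your second library.

Then go beyond the counts and compare locations. List the peaks that several selections share and the unreduced call lacks. Look for each in the library from the other mice, or assay it by ChIP-qPCR against the knockout. The selections cannot validate one another, as they all carry the artifacts of one preparation.

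Even the restored list is likely to be short, which need not mean that the cutoff is too harsh. Examine the tracks at probable targets for weak, uncalled sites. For a further look below the threshold, call the selections at p = 0.001 using to-large, no-model and a shift size of half the estimated fragment length, and filter all pairs at an irreproducible discovery rate of 0.01. Don't promise that this makes the list exhaustive.

State in the proposal that you will report the subset peaks if confirmed, recurring sites are absent from the unreduced call, and will keep all the reads if that call contains every recurring peak.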